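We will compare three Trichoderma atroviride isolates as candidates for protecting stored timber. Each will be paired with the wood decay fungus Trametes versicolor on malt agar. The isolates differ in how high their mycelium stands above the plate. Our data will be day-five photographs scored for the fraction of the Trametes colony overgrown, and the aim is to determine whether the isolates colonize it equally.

A view from above measures neither thickness nor buried growth, so equal coverage cannot establish equal colonization. Limited evidence shows a mismatch for an engineered T. guizhouense strain against Alternaria and Fusarium, and we will check that risk with Trametes. On three or four plates per isolate, we will measure coverage by image analysis, harvest the whole Trametes colony with its overgrowth, and extract DNA. Validated absolute qPCR with specific primers will count Trichoderma copies, including those from spores and dead cells. If the measures agree, coverage will suffice for these pairings on day five. Otherwise, we will report both.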